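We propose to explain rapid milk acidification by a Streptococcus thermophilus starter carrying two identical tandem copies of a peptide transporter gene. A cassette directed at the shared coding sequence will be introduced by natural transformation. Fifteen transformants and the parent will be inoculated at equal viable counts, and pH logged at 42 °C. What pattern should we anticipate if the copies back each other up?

Reviewers often question inoculum size in acidification work, but matching viable counts answers them. My reservation is that the design relies on an undirected choice between two targets to deliver both kinds of product. Such a process may return just one kind, and uniform results then say nothing about the other.

Mutual backup predicts fifteen parental pH curves. Unfortunately, so does a dominant transporter copy that is never disrupted. You could report redundancy and overlook the actual source of the starter's speed.

In the related pneumococcus, identical tandem copies can differ enormously in how often their knockouts are recovered, with the implicated copy going unhit. That rests on one locus and remains unexplained, so it is grounds for checking your organism, without predicting the outcome.

Please derive the clones independently and map all fifteen before interpreting any curve. Anchor one PCR outside the duplication and another across its junction, each with a partner primer beyond the insertion site, and verify that the repeat is retained. Claim redundancy only with both mutants in hand. In case one is missing, budget for reporters comparing the two upstream regions, and for an attempt with a position-specific homology arm.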